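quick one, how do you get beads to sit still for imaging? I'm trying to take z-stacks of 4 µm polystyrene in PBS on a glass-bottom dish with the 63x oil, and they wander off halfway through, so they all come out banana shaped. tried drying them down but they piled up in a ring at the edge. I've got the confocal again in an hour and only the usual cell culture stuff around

Coat the glass with poly-L-lysine or poly-D-lysine, if your culture room has either. Most polystyrene beads are negatively charged and stick to it well, and you can be ready in about 40 minutes.

1. Cover the glass of a fresh dish with 0.01% (0.1 mg/mL) polylysine for 10 to 15 minutes, then rinse three times with water.

2. Meanwhile, wash the beads twice in plain PBS, spinning at about 3,000 g for 3 minutes. Keep out serum, BSA and Tween, which stop them sticking.

3. Add a shallow layer of dilute beads, about 50 to 100 µL, and leave it covered for 20 minutes. They sink only about 1.5 to 2 mm an hour, so a full dish takes too long.

4. Gently add PBS from the side, put the lid on, and let the dish sit on the stage for five minutes. Pick beads that don't jiggle in live view.

If there's no polylysine, drying can still work. Wash the beads into water, dilute them well, spread a few microliters into a thin film with the side of a tip, and dry at 37 °C. Rewet gently and image the singles inside any ring. I'd make this dish now anyway as a backup.

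If you have agarose, you can also mix the beads into a 1% solution while it's warm and set a very thin layer on the glass, then cover it with PBS. That's the better choice for protein-coated beads that won't stick and shouldn't dry. Choose ones close to the glass.

At the scope, crop tightly and reduce averaging to keep stacks short. Clamp the dish too: if all the beads bend the same way, suspect flow or the objective nudging the dish. Even stationary beads will look stretched in z because of axial blur and refractive index mismatch, so a straight elongation doesn't mean they're still moving.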